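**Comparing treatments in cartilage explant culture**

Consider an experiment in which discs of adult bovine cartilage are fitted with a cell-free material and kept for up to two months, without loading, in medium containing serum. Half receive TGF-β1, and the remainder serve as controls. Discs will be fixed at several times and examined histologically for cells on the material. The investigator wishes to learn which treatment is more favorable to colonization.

The customary approach is to count implant cells and prefer the group with more. Its weakness is that it overlooks what has happened to the cartilage. With nanocellulose implants, expect articular erosion and implant cells to increase together, and both to be lower under TGF-β1. Deteriorating controls can thus appear to recruit best. Experience differs between laboratories, so check the relationship in your own cultures, whichever material you use.

Begin by fixing some discs fresh, to establish how the surface looked before culture. From these and the cultured discs, prepare central paraffin sections 4 µm thick that take in the articular surface. Stain with hematoxylin and eosin and conceal the treatment labels.

The most important step is to grade each section twice, making each judgment separately.

| Grade | Articular surface | Cells on the material |
|---|---|---|
| 0 | Smooth | None |
| 1 | Lamina splendens missing | 1–4 |
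| 2 | Moderately eroded superficially | 5–19 |
| 3 | Entirely lost | Confluent layer |

Retain actual counts for sections that fall between grades.

Next, compare the two grades among several animals at the same treatment and time. Erosion is a likely confound when counts follow it and trails of cells lead from the surface. When counts bear no relation to it, or cells occupy implants beside undamaged surfaces, turn to cut-edge outgrowth and the direct action of the treatment. When erosion is nearly uniform, proceed straight to reporting.

Resist correcting the counts for erosion. Eroding tissue may release cells, but this is unproven, and TGF-β1 might instead restrain cell movement or proliferation directly. A correction could then remove a real inhibitory effect.

Finally, tabulate both grades, unadjusted, for every treatment and harvest. Compare colonization by counts alone if all groups have equally intact surfaces, and otherwise interpret the two grades together.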